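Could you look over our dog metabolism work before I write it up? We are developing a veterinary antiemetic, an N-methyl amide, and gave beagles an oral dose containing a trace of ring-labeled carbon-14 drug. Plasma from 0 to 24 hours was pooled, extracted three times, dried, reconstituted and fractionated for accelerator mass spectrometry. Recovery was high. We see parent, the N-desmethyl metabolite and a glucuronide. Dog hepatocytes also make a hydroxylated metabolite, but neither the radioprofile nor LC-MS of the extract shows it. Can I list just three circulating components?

Please look at fresh plasma first. If your hydroxylated metabolite is an N-hydroxymethyl compound, it can lose formaldehyde during extraction and drying and become the N-desmethyl metabolite. The ring label stays in the tube, so recovery remains high and every peak looks reasonable. Your LC-MS run used the same extract and would miss it too.

1. Locate frozen aliquots that were never pooled, covering 0 to 24 hours. In future, reserve these at collection.

2. List every metabolite known from hepatocytes or earlier dosing in any species, with its likely breakdown products. If your glucuronide derives from the missing compound, that is another reason to look, though its precursor need not circulate.

3. Do the decisive experiment. Thaw the aliquots, precipitate protein once with cold solvent, skip evaporation, and promptly run high-resolution LC-MS beside the fully processed extract. Search for all candidates, including parent plus 15.995 Da and parent minus 14.016 Da. Confirm hits by retention time and fragmentation.

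4. Compare each metabolite-to-parent signal ratio between preparations. A metabolite that vanishes with full processing indicates an artifact. To see what it becomes, spike hepatocyte incubate into blank dog plasma and run both procedures.

5. If you have validated assays, divide assay AUC by radioprofile AUC over 0 to 24 hours, separately for parent and N-desmethyl metabolite. A distinctly lower ratio for the metabolite suggests an inflated peak. Similar ratios leave room for conversion that is small or common to both methods.

6. Report anything found only in fresh aliquots as circulating but unquantified, and its product as a possible sum of both. LC-MS responses differ between compounds, so a concentration requires a calibrated assay with stability controls.

The evidence for this problem comes from one drug, and yours may behave differently. Until you have checked, write "not detected in processed extracts."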